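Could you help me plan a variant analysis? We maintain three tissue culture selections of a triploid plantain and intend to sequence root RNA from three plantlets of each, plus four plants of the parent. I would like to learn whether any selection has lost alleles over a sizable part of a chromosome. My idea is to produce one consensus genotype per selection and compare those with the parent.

Run nine comparisons, one for each plantlet against the parent group. A consensus that requires all three plantlets to match can erase a selection's most common change. Cultured banana lines can contain plants with different large losses, as well as chimeric plants, and one sample that still has the alleles vetoes the rest.

First, list the sites heterozygous in all four parent samples, accepting calls only at depth above 10 with more than five reads per called allele. Next, chart where each plantlet becomes homozygous. Check each parent sample against its three companions to see the background, and keep clusters above it that extend over neighboring genes, however few plantlets show them.

Then move to genomic DNA, which separates loss from silencing. I suggest the following numbers, although nobody has shown them to be the best. Genotype roots of about 50 plantlets per affected selection for prevalence. For chimerism, take three leaves, one stem, one rhizome and three roots from each of three plants, with corresponding parent controls. Keep your consensus genotypes for choosing point markers.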